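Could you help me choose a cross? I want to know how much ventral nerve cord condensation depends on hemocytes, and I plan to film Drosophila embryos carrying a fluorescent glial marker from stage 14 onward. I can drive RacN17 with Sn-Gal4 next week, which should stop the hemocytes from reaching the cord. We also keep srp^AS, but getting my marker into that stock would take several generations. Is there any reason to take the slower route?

Yes, because the two crosses can give different answers. Embryos without hemocytes shorten the cord less than normal. With RacN17, the cells stay in the head, where they can go on secreting and signaling, and shortening can almost stop. The gut can also herniate and the cord deform, although the evidence for those two effects is qualitative. The quick cross could therefore exaggerate the dependence you want to measure.

Here is the plan I would follow.

1. Cross srp^AS into your glial marker line, and include a hemocyte label.
2. Confirm that the mutants lack hemocytes in the head as well as along the cord.
3. Film mutants and age-matched controls over the same interval, and compare the fraction of cord length lost.
4. Describe the difference as the effect of removing hemocytes. It covers all their functions, so it doesn't isolate collagen IV and shouldn't be assumed to be unbiased.

Save RacN17 for asking whether hemocyte dispersal or matrix placement matters. For your present question, start the srp^AS crosses.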